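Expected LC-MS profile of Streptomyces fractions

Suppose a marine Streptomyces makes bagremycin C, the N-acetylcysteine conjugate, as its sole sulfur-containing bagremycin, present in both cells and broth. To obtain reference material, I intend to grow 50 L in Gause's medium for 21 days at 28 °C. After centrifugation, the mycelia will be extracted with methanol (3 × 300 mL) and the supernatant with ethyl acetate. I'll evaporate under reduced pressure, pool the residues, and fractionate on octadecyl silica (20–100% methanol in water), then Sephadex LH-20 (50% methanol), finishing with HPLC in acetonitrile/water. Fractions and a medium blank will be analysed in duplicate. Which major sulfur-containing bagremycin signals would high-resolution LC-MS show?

Bagremycin C leaves a roughly neutral to mildly alkaline culture mainly as a carboxylate. It then spends hours to days in methanol, raising the possibility of conversion to its methyl ester, bagremycin F. However, carboxylates resist esterification, the mycelium brings water, and no acid catalyst is added. Evaporation is brief and mild, and the columns supply mostly aqueous, unacidified solvent. A major ester peak would require substantial conversion, which is unlikely without acidification or prolonged warm storage in methanol.

In the broth, that same charge makes the molecule reluctant to enter ethyl acetate. Much could stay behind, reducing yield without changing the identity of what is recovered, so the spent aqueous phase is worth checking. Air exposure could also oxidise its thioether, but this is slow without peroxides.

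The major sulfur-containing signals should therefore belong to intact bagremycin C, C20H20N2O6S: approximately m/z 417.111 for [M+H]+, 439.093 for [M+Na]+ and 415.097 for [M−H]−, all absent from the medium blank. Any methyl ester (+14.016) or sulfoxide (+15.995) should be minor or undetectable. A trace of ester should be checked against a methanol-free extraction before being considered a natural product.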